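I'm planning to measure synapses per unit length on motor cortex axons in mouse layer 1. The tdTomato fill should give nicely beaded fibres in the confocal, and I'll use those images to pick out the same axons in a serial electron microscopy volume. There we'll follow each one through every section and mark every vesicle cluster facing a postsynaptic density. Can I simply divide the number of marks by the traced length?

Yes. Trouble arises when fluorescent beads stand in for synapses, since some beads have none and some synapses lie between beads, to a degree that differs between labs. Your fluorescence only tells you which axons to follow. The count comes from ultrastructure along their entire traced length, so empty swellings earn no mark and shaft synapses are included.

Divide each axon's synapse count by its three-dimensional path length in the same electron microscopy volume. Summarise the axons within each mouse, and report the result as synapses per micrometre.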